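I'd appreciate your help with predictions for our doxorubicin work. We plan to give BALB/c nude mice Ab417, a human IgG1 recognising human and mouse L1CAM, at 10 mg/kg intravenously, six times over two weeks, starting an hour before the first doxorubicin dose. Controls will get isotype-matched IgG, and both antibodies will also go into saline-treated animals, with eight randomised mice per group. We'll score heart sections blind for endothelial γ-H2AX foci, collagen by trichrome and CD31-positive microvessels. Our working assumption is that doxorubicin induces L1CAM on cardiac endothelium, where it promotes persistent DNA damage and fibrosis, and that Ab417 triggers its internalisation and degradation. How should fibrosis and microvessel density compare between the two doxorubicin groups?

On your model, doxorubicin plus control IgG should leave endothelial cells with raised L1CAM and persistent γ-H2AX foci, followed by capillary loss and collagen deposition. Ab417 recognises the mouse protein and will be circulating before the first injury, so repeated dosing at 10 mg/kg should remove L1CAM as it appears and interrupt that sequence.

Nude mice retain natural killer cells, and human IgG1 can engage mouse Fc receptors, so it is reasonable to ask whether Ab417 might instead get the endothelium killed. To reverse the benefit, that would require dense antibody remaining on the cell surface and efficient killing in the heart. Internalisation and degradation work against such a coating, resting cardiac endothelium should offer little target, and mouse natural killer cells are relatively modest mediators of antibody-dependent killing. Your saline groups will check for injury at baseline L1CAM levels. Any killing after induction would push towards fewer vessels and more scarring, so it could trim the protection but would not explain an improvement. I would not change the prediction on that account.

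I expect the doxorubicin plus Ab417 group to have less trichrome-positive collagen and a higher CD31-positive microvessel density than the doxorubicin plus isotype group, along with fewer persistent endothelial γ-H2AX foci. Both measures should move towards saline values, probably without full rescue, since doxorubicin also injures cardiomyocytes directly.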